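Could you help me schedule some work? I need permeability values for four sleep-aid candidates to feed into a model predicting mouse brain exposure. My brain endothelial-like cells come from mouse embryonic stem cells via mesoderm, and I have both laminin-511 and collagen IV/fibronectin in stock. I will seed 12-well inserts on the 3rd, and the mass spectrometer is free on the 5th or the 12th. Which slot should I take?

Your receiver samples will contain drug that crossed cells plus drug that slipped between them. These mouse cells take about a week to restrict that second route, unlike human cultures that peak at 48 hours, so early sampling would inflate predicted exposure.

Take the 12th. Use collagen IV/fibronectin, which should roughly double resistance relative to laminin-511. Feed daily, maintaining retinoic acid, and track (resistance − blank) × area. Pencil in transport for the 10th or 11th. Because this timing comes from one line, let your own plateau, expected within days 5–10, decide.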